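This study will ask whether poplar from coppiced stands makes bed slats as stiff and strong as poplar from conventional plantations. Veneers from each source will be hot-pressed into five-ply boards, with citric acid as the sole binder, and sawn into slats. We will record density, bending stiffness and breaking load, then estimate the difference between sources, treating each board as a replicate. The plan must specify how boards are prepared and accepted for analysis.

Each joint will pair one bare face with one carrying about 134 g/m² of 50% citric acid solution. This pairing bonds well, whereas two equally treated poplar faces delaminate severely, so conventional double coating would make our bending results reflect failed joints instead of timber source. That failure has been only briefly described, and whether placement or total acid causes it is unknown. Trial boards from both sources will therefore be checked for delamination and dry glue-line shear. Once those checks pass, we will make all study boards with the same single coat.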